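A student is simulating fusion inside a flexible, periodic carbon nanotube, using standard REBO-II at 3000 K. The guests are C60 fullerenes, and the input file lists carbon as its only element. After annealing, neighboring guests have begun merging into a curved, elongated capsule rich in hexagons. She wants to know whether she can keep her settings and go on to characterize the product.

**1. When does curling suggest a badly chosen C–H parameter?**

It does so when hydrocarbon guests have had their C–H bonds weakened to speed ribbon formation. Going much below 3.7–4.0 eV strips the hydrogen that caps the edges, favoring closed shapes.

**2. Could that explain this capsule?**

No. Her system contains no hydrogen, so the C–H terms never act. Fullerenes are already curved and ordinarily merge into capsules and inner tubes.

**3. How should she proceed?**

She should keep the standard parameters, minimize the product, and measure its rings and dimensions as usual.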